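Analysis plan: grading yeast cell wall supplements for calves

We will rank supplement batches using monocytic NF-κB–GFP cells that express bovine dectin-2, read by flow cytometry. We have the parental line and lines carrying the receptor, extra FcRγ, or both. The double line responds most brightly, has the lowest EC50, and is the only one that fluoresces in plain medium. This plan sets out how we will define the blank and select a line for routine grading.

Every well contains potential dectin-2 ligands, including the blank, because the cells themselves carry high-mannose glycans. Extra FcRγ can make their weak recognition visible, so we will not treat blanks as resting cells.

We will grow the double line for 48 hours in ordinary medium, 25 mM mannose or 25 mM galactose, then measure GFP after a 16-hour mock stimulation in the same media. A mannose-specific drop that spares an unrelated pathway will be reported as likely self-recognition, although serum glycans cannot be excluded. Evidence for this mechanism is limited, so we will also confirm that mannose competes at the bovine receptor.

Brightness and EC50 will not decide the choice of line, because both can improve while doses become harder to distinguish. For each candidate, we will collect about 100,000 cells across ten doses from zero to saturation. We will bin GFP and maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, where H = −Σp log₂p. After resampling at several sizes N, we will regress this capacity on 1/N and prefer the line with the higher intercept.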